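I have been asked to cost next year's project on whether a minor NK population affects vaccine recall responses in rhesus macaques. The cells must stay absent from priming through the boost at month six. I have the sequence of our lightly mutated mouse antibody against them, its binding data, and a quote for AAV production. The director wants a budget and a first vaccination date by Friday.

Both figures depend on whether the mouse variable domains need reworking. I shouldn't assume so from vectored HIV antibodies, whose heavy mutation is associated with rejection. Unaltered mouse domains on rhesus IgG1-LS, delivered by intramuscular AAV9 with miR-142 target sites, can sustain depletion beyond six months without immunosuppressants, which would distort our vaccine readout anyway.

I'll budget for piloting that chimera and make the vaccination date conditional on it, since supporting evidence is limited. Framework grafting becomes a contingency, triggered by rising anti-drug antibodies together with collapsing serum levels and returning cells.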